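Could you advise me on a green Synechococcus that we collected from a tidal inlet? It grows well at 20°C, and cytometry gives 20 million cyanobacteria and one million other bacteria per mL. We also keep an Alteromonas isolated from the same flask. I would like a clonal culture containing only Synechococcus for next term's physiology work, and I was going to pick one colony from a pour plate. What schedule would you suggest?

Allow four to six weeks for colonies, plus time for testing and scale-up. Pour-plate picks often carry bacteria, probably swimmers, while fully isolated cells may fail without their neighbors. I would therefore put your Alteromonas beneath a filter, where it can help chemically without reaching the colonies.

Prepare 0.3% low-melting-point seawater agarose with Pro99 nutrients, 1 mM fresh sodium sulfite, and 6 mM sodium bicarbonate. Add 100,000 exponentially growing helpers/mL at 35°C. Once it sets, lay on a 0.2 µm polyethersulfone membrane and promptly spot 10 µL drops averaging 5, 2.5, and 1.25 cyanobacteria.

Above all, dry the drops completely, for 30–60 minutes under laminar flow, so that stray bacteria cannot swim. Then seal the plates and grow them upright in your usual light.

Pick many separate colonies at the lowest input. Counts near 1.25 per spot support single-cell origin. Keep clones that leave marine broth clear for three days and show no chlorophyll-free cells with SYBR Green, rechecking after expansion.

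The advantage over pour plating has not been quantified, so run your planned plates alongside.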